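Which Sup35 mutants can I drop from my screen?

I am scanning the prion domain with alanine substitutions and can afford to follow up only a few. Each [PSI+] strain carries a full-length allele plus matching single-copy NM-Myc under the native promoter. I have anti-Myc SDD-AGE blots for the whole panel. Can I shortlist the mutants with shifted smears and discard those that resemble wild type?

Keep them for now. Tagged NM can cancel a mutation's size shift, even with your matched, single-copy, native-promoter design, so you could discard real hits. Rerun wild type and mutants without NM-Myc, at equal Sup35 levels, using a Sup35 antibody. Build your shortlist from those blots. If follow-up requires Myc, tag the full-length protein and confirm for each mutant that it reproduces the untagged shift in direction and approximate size. The evidence for masking comes from one deletion, so your negatives may be real, but only fragment-free strains can tell you.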